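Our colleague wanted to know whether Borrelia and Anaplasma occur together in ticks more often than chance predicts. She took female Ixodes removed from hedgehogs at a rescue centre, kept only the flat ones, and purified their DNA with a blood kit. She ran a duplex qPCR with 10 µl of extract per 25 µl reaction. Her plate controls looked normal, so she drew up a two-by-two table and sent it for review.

The table is premature. Even flat ticks from hosts can inhibit qPCR, erasing one or both signals in some extracts while others amplify normally. Shared failures can manufacture an association, and single failures hide coinfections. She should retest every extract negative for either target at 2 µl, in duplicate. Because experience varies between labs, she should first spike both targets into reactions containing 2, 5 and 10 µl of 40–50 negative extracts, alongside a spike-only control. She must count complete failures per target and accept only a volume with none, going lower if needed.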